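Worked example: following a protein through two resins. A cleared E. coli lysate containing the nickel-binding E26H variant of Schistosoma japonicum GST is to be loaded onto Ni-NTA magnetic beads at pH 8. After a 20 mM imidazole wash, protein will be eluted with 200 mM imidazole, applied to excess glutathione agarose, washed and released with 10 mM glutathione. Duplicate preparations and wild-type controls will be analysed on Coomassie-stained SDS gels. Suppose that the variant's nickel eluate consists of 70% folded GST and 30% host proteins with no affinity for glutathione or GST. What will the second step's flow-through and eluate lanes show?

Let's start with what glutathione agarose was developed for: folded, dimeric S. japonicum GST in roughly neutral buffer. It relies on an intact glutathione site and no competing ligand. We have that same protein, folded, with one surface substitution outside the site, so we should expect it to bind.

What is new is the 200 mM imidazole in our load. Could it weaken capture? It strips nickel resin by competing for the metal, whereas GST holds glutathione through specific hydrogen bonds and salt bridges that imidazole doesn't mimic. At pH 8 it is also roughly 90% uncharged, so it adds little ionic strength. With excess resin, affinity would have to fall substantially before we lost much protein, and that is unlikely. We don't need a buffer exchange.

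So the flow-through should show the host bands, making up the original 30%, with at most a faint GST band. The wash removes the stragglers, and the glutathione eluate should show one strong band at about 26 kDa, since SDS separates the dimer. It should contain most of the loaded GST and look essentially pure by Coomassie. Wild-type GST should be largely lost at the nickel step, leaving its final eluate nearly blank.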